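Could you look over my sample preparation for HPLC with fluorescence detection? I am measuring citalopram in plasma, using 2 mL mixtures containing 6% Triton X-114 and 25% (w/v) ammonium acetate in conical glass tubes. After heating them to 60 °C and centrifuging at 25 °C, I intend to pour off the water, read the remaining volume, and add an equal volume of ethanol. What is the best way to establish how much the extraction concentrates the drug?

Before adding ethanol, use a microsyringe to remove any aqueous liquid lying beneath the surfactant. At 20–30% ammonium acetate, the surfactant-rich phase can settle between two aqueous layers, and pouring removes only the top one. This happens in the tube, so it applies whichever detector you use.

1. Spin a pilot plasma tube and find the viscous band. The evidence for this layer order is limited, so confirm it in your glassware.
2. Pour off the upper liquid.
3. If liquid remains under the band, lower the needle into the tip of the cone and draw it out slowly.
4. Spin again to check that no more water separates.
5. Read the surfactant volume, Vs, and then add your ethanol.

The theoretical preconcentration factor is Vsample/Vs, which your equal volume of ethanol then halves. Say whether Vsample is the plasma or the full 2 mL.

With pouring alone, a trapped layer as large as the extract would halve the apparent factor and send extra salt to the column, even though your replicates might agree well.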